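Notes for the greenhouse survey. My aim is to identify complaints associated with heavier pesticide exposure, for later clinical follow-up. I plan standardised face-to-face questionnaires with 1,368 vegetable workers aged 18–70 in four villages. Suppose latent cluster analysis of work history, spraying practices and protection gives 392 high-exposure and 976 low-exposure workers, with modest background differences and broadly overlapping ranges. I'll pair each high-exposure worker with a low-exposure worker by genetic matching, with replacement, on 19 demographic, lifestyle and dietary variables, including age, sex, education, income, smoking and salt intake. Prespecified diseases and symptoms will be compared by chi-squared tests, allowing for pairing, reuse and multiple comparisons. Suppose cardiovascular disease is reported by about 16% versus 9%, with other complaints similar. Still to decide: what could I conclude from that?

Let's put the size of the gap on the board first: about 63 cases among 392 exposed workers against the equivalent of 35, a prevalence ratio near 1.8.

Could matching on 19 variables leave enough imbalance to produce that? We won't get identical pairs, but we need balanced groups, which is what genetic matching optimises. We have 976 reusable controls, modest starting differences and broad overlap, all of which favour success. If cardiovascular prevalence roughly doubles per decade, we would need a leftover age gap of about eight years, or several substantial imbalances acting together. That is unlikely here, and the standardised differences after matching will show it.

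We might also wonder whether heavily exposed workers simply report more illness. A general tendency to complain should raise the other symptoms too, and those are similar, so it is a poor explanation.

Provided the difference survives the planned corrected test, we can conclude that heavier exposure is associated with about seven percentage points more self-reported cardiovascular disease among otherwise comparable workers. That makes it the priority for clinical follow-up, with blood pressure, ECG and record checks. We haven't established causation or excluded smaller differences in other complaints, but the survey has met its aim.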